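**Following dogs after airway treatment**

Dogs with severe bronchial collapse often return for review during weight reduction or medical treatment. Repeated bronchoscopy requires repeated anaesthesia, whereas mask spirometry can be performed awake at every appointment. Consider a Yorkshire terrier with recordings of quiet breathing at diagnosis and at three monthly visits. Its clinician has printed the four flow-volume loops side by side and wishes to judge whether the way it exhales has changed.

Similar loops can conceal very different exhalations. An affected dog may release most of its air at once and spend the remaining time on a faint outflow. Because this tail contributes little volume, it can lengthen or shorten considerably while the loop hardly alters. Visits should therefore be compared on flow-time and volume-time plots.

For each visit, confirm the flow baseline and select five to ten stable breaths without leaks or resting pauses. Measure expiratory time, Te, up to the next sustained inspiration. Calculate the share of Te remaining once flow has declined below 25% of its peak. Also calculate 100 × ∫V(t)dt / (tidal volume × Te), with V(t) denoting the volume left to exhale. Chart the medians by date.

A shrinking low-flow share and an area rising toward 50% indicate more even emptying. These indices are unvalidated for monitoring treatment, however, and may also reflect altered effort. Repeat recordings on one day to gauge ordinary variation, and weigh changes against clinical signs and any bronchoscopy before inferring that collapse has improved.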